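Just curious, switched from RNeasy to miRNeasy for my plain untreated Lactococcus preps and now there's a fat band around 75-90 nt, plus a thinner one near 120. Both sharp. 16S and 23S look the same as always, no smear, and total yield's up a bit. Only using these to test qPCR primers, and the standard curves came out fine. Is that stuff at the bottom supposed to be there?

Yes, those are normal small RNAs that your old kit was discarding.

1. The fat band at 75 to 90 nt is tRNA, which is abundant and includes many species of slightly different lengths.
2. The thinner band near 120 nt is 5S rRNA.

Standard RNeasy loses most RNA below about 200 nt, whereas miRNeasy uses more ethanol at the binding step to retain it. That also accounts for your higher yield. With sharp bands, unchanged 16S and 23S, and good standard curves, you can carry on testing primers with either kit.

If you later compare expression between samples, use one kit throughout, since the extra small RNA means slightly less mRNA per nanogram of total RNA.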